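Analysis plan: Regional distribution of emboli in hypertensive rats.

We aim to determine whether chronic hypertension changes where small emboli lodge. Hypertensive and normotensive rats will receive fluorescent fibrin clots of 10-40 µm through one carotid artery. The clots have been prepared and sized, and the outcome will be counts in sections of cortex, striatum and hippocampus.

Primary counts will come from brains collected immediately after injection. Next-day collection, although workable in mice, could leave nothing to count, because such clots can vanish from rat vessels and parenchyma within 24 hours. Since evidence is limited, a pilot will check our preparation at 0, 1, 3, 6 and 24 hours. Every injection will include a small, fixed dose of differently colored polystyrene beads, and animals with few or none will be excluded as delivery failures. Any follow-up of extravasation over days will use beads, without extrapolation to fibrin.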